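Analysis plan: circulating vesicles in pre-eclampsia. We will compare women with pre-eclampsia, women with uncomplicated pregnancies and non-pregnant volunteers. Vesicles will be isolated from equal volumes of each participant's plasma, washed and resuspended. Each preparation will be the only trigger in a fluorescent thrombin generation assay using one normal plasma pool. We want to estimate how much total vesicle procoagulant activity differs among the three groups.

The assay will use plasma whose tissue factor pathway inhibitor (TFPI) has been blocked. Omitting corn trypsin inhibitor and phospholipid preserves the vesicles' signal, but TFPI would still leave weak samples with late, poorly repeatable, unfinished curves. Such curves give no endogenous thrombin potential (ETP), and their peaks are overestimated because the alpha-2-macroglobulin correction is missing. Excluding them would remove the bottom of the range.

1. We will draw the pool into low-contact-activation citrate tubes (Sarstedt Monovette, 0.106 M), discarding the first tube, so that blanks stay flat. Direct evidence on tube choice is limited, and any substitute will be tested.
2. We will spin at 2,000 g for 15 minutes at room temperature, pool, spin again and freeze aliquots at −80°C.
3. On each assay day, thawed plasma will be incubated with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C. We will titrate beforehand against weak samples and blanks, starting at 100 µg/mL.
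4. Duplicate wells will receive 70 µL treated plasma, 10 µL vesicles and 20 µL Tris-buffered saline with 0.5% albumin, without corn trypsin inhibitor or added phospholipid. Calibrator wells will contain identically treated plasma.
5. After warming for 10 minutes, we will add calcium and fluorogenic substrate and record for 90 minutes.

The method rests on limited evidence from outside pregnancy. We will therefore accept a plasma batch only if treated blanks stay flat and volunteer vesicles give curves that return to baseline. We will aim for duplicate variation of roughly 10% or less.

Peak thrombin will be the primary outcome, since it tends to separate samples more than ETP does. Lag time and ETP will be secondary, and storage times will be matched across groups. Results will describe isolated vesicles with a natural brake removed, and will not be read as a woman's own clotting state or thrombosis risk.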